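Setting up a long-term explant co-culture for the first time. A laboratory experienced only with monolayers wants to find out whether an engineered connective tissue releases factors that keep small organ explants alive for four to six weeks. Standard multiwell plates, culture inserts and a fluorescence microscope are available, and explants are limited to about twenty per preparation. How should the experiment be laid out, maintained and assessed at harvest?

Place one explant, ideally under 1 mm across, on each hanging 0.4 µm insert, with the construct on the well floor, clear of the membrane. Keep just a film of medium over the tissue, because oxygen usually limits survival. Practise on spare tissue for a week first.

From twenty explants, fix three on day 0 and kill two with ethanol as staining controls. Randomise five each to living construct, cell-free scaffold and medium alone. Repeat with three independent preparations, treating the preparation as the replicate.

Over weeks, fibroblasts can get into even a 0.4 µm insert and coat the explant. This may not happen in your system, so check by building the construct with stably fluorescent cells, in a colour distinct from your stains.

Use one medium throughout, with the lowest serum both tissues tolerate, since rich medium can hide a benefit. Change half every two to three days, freeze what you remove, and fill spare wells with PBS to limit evaporation. Each week, photograph the explants, look for labelled cells and run a resazurin assay with the inserts in a separate plate, so the construct doesn't contribute.

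Harvest at four weeks, extending to six if controls remain healthy. Check for labelled cells before lifting the explants, and analyse with and without affected wells. Image with calcein AM and ethidium homodimer, then fix and section for H&E, TUNEL and a marker of the organ's functional cells. Make marker-positive viable area, scored blind, your main outcome, because fibroblasts from either tissue can make a dying explant look healthy.

If the construct helps, test filtered conditioned medium mixed 1:1 with fresh to confirm that released factors are sufficient. If every group develops dead centres, cut smaller explants.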